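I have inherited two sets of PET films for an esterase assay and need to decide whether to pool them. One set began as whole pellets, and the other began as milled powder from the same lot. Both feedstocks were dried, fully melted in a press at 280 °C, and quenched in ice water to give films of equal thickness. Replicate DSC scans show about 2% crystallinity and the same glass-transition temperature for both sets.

Milling would concern me if the enzyme were receiving the powder itself. Grinding can make mobile amorphous PET rigid and harder to digest at unchanged crystallinity, which calls for comparing heat-capacity steps at the glass transition.

These films, however, were fully melted after the milling, and melting erases that history. Their structure comes from the pressing and quenching they shared, so the usual crystallinity comparison is enough. I will pool the films, cut equal pieces, distribute them randomly among the reactions, and run the assay with my normal enzyme-free controls.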